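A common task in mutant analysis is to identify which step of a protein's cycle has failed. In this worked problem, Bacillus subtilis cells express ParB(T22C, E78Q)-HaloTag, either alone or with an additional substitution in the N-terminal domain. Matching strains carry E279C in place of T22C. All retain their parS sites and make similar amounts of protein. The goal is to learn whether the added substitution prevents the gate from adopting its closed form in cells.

Before interpreting a gate cross-link, ask what it is meant to represent. It fails as a measure of chromosome association, because normally hydrolysing ParB gives almost no dimer even when loaded, while hydrolysis mutants close largely without parS. Neither difficulty affects this problem. Every strain carries E78Q, so the parent should give a strong band, and the goal concerns conformation. A clamp that has closed away from DNA is a valid closed clamp for this purpose.

Proceed with cross-linking in the usual way. Treat chilled cells with 0.5 mM BMOE for 15 minutes on ice, quench, label the HaloTag and run SDS-PAGE. For each lane, divide the sum of all dimer bands by total ParB signal, counting any internally cross-linked protein as monomer. Compare the variant with its parent across independent cultures.

If the T22C dimer falls while the E279C dimer holds steady, the chemistry has worked and the substitution impairs formation of the normal closed gate. If both fall, examine the reagent and protein folding first. State the conclusion as applying to gate closure in the E78Q background.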